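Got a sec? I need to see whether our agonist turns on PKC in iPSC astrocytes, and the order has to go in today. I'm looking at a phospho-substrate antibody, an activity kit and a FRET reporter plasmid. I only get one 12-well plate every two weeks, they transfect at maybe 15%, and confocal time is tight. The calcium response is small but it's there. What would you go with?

Order the phospho-PKC substrate antibody. It samples all your cells and needs neither transfection nor confocal time. Lysate activity kits can lose the activation you care about, because extraction separates PKC from calcium and membrane lipids.

For the first plate, I would do this:

1. Rest the cells for two to four hours without serum or growth factors.
2. Run six conditions in duplicate: vehicle, agonist for 2, 5 and 15 minutes, 100 nM PMA for 15 minutes, and agonist for 5 minutes after 30 minutes in 1 µM Gö 6983. Add everything as a small concentrated spike, since a medium change can stimulate astrocytes.
3. Lyse each well directly in about 60 µL of hot SDS sample buffer.
4. Block with BSA and normalize to a total protein stain. Quantify individual responsive bands, because a whole-lane measurement can bury a small effect.

Add PMA and Gö 6983 to today's order if you lack them. The antibody also sees some substrates of related kinases, so loss of the response with inhibitor is what makes it convincing.

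A small calcium signal doesn't rule out good activation, since novel PKC isoforms need diacylglycerol but no calcium. If PMA works and your agonist doesn't, probe leftover lysate for phospho-MARCKS. FRET is worth the trouble only if you then still suspect a brief or local response.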